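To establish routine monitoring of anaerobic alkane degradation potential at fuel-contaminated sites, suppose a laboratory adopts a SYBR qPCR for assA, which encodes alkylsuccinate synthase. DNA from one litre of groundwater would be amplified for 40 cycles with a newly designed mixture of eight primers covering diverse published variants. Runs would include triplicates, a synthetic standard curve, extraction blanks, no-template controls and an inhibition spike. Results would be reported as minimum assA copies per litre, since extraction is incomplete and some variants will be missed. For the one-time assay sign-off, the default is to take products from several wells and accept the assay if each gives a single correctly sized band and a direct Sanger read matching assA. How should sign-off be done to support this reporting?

Reporting a minimum requires that the measured value not exceed the true assA concentration. Incomplete extraction, missed variants and inhibition all lower the result, so they are compatible with that claim. Sign-off must therefore address whatever could raise it.

Contamination is covered by the extraction blanks and no-template controls. The latter also reveal primer dimers that form without sample DNA. Neither reveals mispriming on groundwater DNA, and nor does a synthetic standard. With eight new primers, 40 cycles and a mixed community, such mispriming is a real risk, particularly because related glycyl radical enzyme genes may share priming sites and outnumber assA. SYBR would count their products as target.

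A gel detects products of the wrong length, but related genes can give products of nearly the same length. A single band therefore leaves identity to the Sanger read.

A direct read reports the dominant sequence and does not measure the fraction of product that is assA. A mixed trace can still return an assA match, with its secondary peaks attributed to the expected diversity even when they come from other genes. Conversely, a mixture of true variants containing small insertions or deletions can be unreadable. The default could thus pass an assay that overcounts or reject one that works as designed. Melt curves share this ambiguity, since true variants melt differently. Nor can extraction losses be assumed to cancel any overcount, because neither quantity is known.

Sequencing individual product molecules resolves the ambiguity, at a modest one-time cost. The resulting read fractions are only approximate measures of the fluorescence at threshold, so they are suited to accepting the assay but not to correcting counts.

Sign-off should therefore retain the gel and replace direct Sanger reads with amplicon sequencing of the 40-cycle products, without gel excision, from field samples spanning the sites and concentrations, including weak positives. Reads should be classified against both assA and its relatives, such as bssA and nmsA, with a preset acceptance level such as 95% assA. Minimum copies per litre should then be reported only over the concentration range that passes.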